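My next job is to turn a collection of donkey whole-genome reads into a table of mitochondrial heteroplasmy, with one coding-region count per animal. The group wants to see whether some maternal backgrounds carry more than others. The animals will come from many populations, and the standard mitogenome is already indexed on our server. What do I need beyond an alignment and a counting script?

A quick table would show a lineage difference of my own making. Donkeys fall into two deep mitochondrial clades, and reads from either produce far more mixed sites on the opposite clade's reference. The standard sequence is Clade B, so I would inflate Clade A, even with deep coverage and strict filters.

That means my first alignment is for finding out who belongs where. I'll discard duplicates and quality-failed reads, retain properly paired primary alignments above mapping quality 30, and call consensuses at a minimum base quality of 20 and depth of 5. A coding-region tree will give me the clades.

Then comes the part I mustn't skip, which is aligning the Clade A animals again to a sequence from their own clade, with the settings unchanged. That largely removes the false gap. I won't label any sample poor before then.

The table I hand over will list each animal's clade and its sites with minor-base frequency of 0.15 or more, counted on MK982180 for Clade A and NC_001788 for Clade B.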